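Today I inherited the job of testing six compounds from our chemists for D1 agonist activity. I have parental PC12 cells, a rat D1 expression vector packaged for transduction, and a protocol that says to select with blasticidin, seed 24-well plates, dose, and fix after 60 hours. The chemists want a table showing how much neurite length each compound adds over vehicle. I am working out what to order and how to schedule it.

I must keep D1 blocked from transduction through plating, then replace the blockade with dopamine depletion when I dose. That means ordering haloperidol and reserpine. PC12 cells make dopamine, which seems to drive neurites once D1 is present, and blasticidin selection will not stop it. Following the protocol as written could bury a real effect under vehicle outgrowth.

So my flasks and seeding medium get 10 µM haloperidol. The morning after seeding, I will wash it out well so that it cannot compete with the compounds. From then until fixation, compound and vehicle wells all get 10 µM reserpine, or the unblocked cells would start extending again. Each table entry will be length per cell with compound minus length with vehicle, both under reserpine.

I will schedule a practice plate to settle the washing and check that 10 µM SKF81297 brings neurites back, since sick cells would also give a low baseline. The recipe derives from one line at single doses, so I will not promise the chemists a potency ranking.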